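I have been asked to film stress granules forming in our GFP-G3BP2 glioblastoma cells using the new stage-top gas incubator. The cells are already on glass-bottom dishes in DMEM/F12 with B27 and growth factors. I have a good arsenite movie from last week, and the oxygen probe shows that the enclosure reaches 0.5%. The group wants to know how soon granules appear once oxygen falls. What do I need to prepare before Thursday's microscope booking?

First, I must rinse the cells into serum-free, high-glucose DMEM with glutamine and no sodium pyruvate, about an hour before lowering the oxygen. Our DMEM/F12 contains about 0.5 mM pyruvate, which can prevent hypoxic granules. I could film diffuse GFP all afternoon and wrongly blame the incubator. Pre-gassing the medium would leave the pyruvate there, and my arsenite movie only shows that the reporter works. I should check any imaging medium's label too.

Just before gassing, I will remove half the liquid. Then I will record for two hours below 1% oxygen with 5% CO2, noting when each cell develops foci. A normoxic dish gets the same medium change and illumination. I will fix immediately at the end and confirm the foci with TIAR.

The evidence for this effect is narrow, so my pilot will cover growth medium, pyruvate-free DMEM, and that DMEM with 1 mM pyruvate restored, at both oxygen levels. The add-back will distinguish losing pyruvate from losing supplements. Any onset time I report must specify the medium.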